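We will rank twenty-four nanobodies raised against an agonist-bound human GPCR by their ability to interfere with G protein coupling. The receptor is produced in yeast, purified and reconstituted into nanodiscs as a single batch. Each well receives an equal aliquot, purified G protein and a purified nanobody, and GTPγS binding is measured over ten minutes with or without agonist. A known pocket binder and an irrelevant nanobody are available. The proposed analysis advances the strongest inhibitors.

Candidates will be ranked by inhibition as proposed. That reading can mislead when nanobody and receptor are coexpressed in living cells for hours. There, a stabilizer may chaperone enough additional receptor to the surface to outweigh competition with G protein, making a good binder raise the signal. Here, every well receives the same amount of purified receptor, which meets the nanobody only in the assay. There is no synthesis or trafficking, so a pocket binder is expected to lower agonist-driven activity.

1. We will confirm that nucleotide binding is still approximately linear at ten minutes, so that a plateau does not conceal partial inhibition.
2. Each plate will include the known binder, the irrelevant nanobody and receptor-free background wells. A plate will pass if agonist gives a clear response and the known binder suppresses it.
3. We will titrate each candidate in replicate at a fixed, saturating agonist concentration, with matched wells lacking agonist. Background will be subtracted, and basal effects will be reported separately.
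4. The response will be defined as the stimulated signal minus the unstimulated signal. Percent inhibition will equal 100 × (1 − candidate response/irrelevant nanobody response), using matched nanobody concentrations.
5. We will fit concentration-response curves and report maximal inhibition and IC50 with confidence intervals. Candidates whose inhibition reproducibly exceeds control variability will advance in order of potency, with partial inhibitors marked.
6. Leading candidates will be tested against an unrelated receptor to exclude direct effects on G protein or detection. An agonist-affinity shift will establish whether they favor the active state, since inhibition alone does not show this.

No surface receptor measurement or separate search for trafficking-driven enhancers is needed. The ranking will describe interference with coupling at a fixed amount of receptor, which is the question this study asks.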